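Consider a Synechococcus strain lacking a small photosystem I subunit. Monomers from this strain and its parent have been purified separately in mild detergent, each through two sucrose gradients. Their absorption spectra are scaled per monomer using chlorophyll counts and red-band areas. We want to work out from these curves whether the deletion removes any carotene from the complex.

Separate purifications can retain different amounts of loose carotenoid. Absorbances add, so each spectrum is S = I + cL, where I represents integral pigments, L is the loose carotenoid spectrum and c is its amount. Subtraction gives ΔS = ΔI + ΔcL. At 350–520 nm, one measurement cannot separate these terms.

Another gentle gradient should reduce c while preserving I. Therefore, repurify both samples in parallel, remeasure and overlay both versions of ΔS. Provided the red difference is unchanged, whatever disappears belongs to ΔcL. Repeat while it keeps shrinking, and treat only the stable remainder as a candidate for ΔI.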